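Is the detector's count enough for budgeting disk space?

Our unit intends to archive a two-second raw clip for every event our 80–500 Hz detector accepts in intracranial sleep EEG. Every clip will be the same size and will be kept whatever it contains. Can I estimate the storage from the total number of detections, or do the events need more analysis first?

The total is enough. Further analysis matters when you report rates by frequency band, because about a fifth of these detections in interictal slow-wave sleep peak below 80 Hz in the raw signal and may not deserve the name ripple. You are keeping an equal-sized clip for every event, so renaming some of them gamma wouldn't alter a single byte. Multiply the expected number of detections by the size of one clip, add your normal allowance for backups and growth, and order that much storage.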